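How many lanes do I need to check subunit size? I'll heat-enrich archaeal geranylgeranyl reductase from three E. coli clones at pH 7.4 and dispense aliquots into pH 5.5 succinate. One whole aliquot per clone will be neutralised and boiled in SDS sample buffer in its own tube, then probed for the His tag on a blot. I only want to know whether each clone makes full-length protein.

Leftover host bands might seem a problem, but the tag antibody distinguishes your protein from them.

A change of buffer after preparation can make protein insoluble, which misleads any measurement that depends on the dissolved fraction. Indeed, this heat-enriched reductase largely precipitates at pH 5.5, for unproven reasons, which is why activity assays call for unheated affinity purification.

Your measurement, though, takes in the entire tube. Boiling in SDS dissolves precipitated protein along with the rest, and precipitation doesn't change chain length. Even a cloudy aliquot will answer your question. Keep the heat step, and run one lane per clone beside a size marker and your usual empty-vector control.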